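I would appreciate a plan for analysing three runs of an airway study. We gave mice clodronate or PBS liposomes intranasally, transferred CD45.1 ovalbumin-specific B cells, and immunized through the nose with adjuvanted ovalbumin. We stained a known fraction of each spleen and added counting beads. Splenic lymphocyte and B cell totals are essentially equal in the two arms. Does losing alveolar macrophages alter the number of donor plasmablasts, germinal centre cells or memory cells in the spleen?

A hasty report might dismiss any lower donor counts as a side effect of clodronate, and here that would be wrong. The concern applies when the drug contracts the whole splenic B cell population, dragging every subset down with it. One then scales each subset to total B cells and presents the contraction separately. Your totals are equal between arms, so ordinary counts per spleen will answer your question.

1. Plot total lymphocytes and B cells by treatment within each run. Experience with clodronate is not uniform across labs, so repeat this check whenever you change the dose, route or batch.

2. Gate live single cells, then B cells, taking in CD138-positive cells with reduced CD19 so that you retain plasmablasts. Identify CD45.1 donor cells and apply the same three subset gates to both arms.

3. Convert events to cells per spleen. Multiply subset events by beads added, divide by beads acquired, and then divide by the fraction of the spleen stained.

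4. Work out each subset's percentage of all donor cells. A selective defect should shift this mixture, whereas an evenly weaker response should leave it much the same.

5. Analyse log-transformed counts with treatment as the effect of interest and run as a block. Decide beforehand how to handle samples with no detectable events. Convert the estimates back to fold changes with confidence intervals.

6. Display every mouse as a point, placing the subset counts beside the B cell totals and donor composition.

If a subset is lower after treatment, you can report a smaller splenic response that general B cell loss does not explain. If its share of donor cells also falls, you have support for a selective effect on that subset.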